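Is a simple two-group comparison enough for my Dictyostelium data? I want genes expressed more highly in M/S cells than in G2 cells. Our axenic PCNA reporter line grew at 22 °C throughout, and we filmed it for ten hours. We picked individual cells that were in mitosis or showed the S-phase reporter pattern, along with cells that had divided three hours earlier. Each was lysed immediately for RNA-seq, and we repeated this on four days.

Yes, compare the two groups directly. Trouble arises when phase is inferred from time after cold-shock release. There, the first division has an atypical expression program and coincides with rising growth transcripts, so the hours preceding the second division make a better M/S window. Your cells stayed at growth temperature, and you observed each one's phase at collection, so there is no recovery cycle to avoid. Sum counts by group and day, test M/S against G2 with day as a blocking factor, and keep genes significantly increased after multiple-testing correction.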